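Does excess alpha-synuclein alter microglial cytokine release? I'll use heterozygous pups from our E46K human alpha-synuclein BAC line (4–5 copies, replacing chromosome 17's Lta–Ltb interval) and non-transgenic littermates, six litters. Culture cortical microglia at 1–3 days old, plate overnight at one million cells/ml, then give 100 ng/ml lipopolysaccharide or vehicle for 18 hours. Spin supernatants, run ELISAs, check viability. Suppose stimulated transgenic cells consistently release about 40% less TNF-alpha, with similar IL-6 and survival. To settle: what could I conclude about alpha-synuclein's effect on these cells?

I first need to ask what separates these pups from their littermates besides alpha-synuclein. Littermates match for background and maternal environment, and shared handling should cancel most culture and ELISA effects. But the transgene replaces the Lta–Ltb interval on chromosome 17, and Tnf lies between those two genes. My heterozygous transgenic cells therefore have one Tnf copy, while the controls have two. That difference doesn't cancel, and it affects the very protein I'm measuring.

Could it be large enough? Lipopolysaccharide drives Tnf transcription hard, and I have no reason to expect the remaining allele to double its output. Losing one copy should cut release by roughly half, give or take feedback, so it could comfortably explain the entire 40% drop. Il6 is on another chromosome, and similar IL-6 and survival are just what I'd expect from healthy cells that sense lipopolysaccharide normally but lack a Tnf allele. Six litters would simply reproduce the same confound.

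I could conclude that microglia from this line release less TNF-alpha, most likely because of Tnf gene dosage, but I couldn't attribute that to alpha-synuclein. To test the protein's effect, I'd use a line with an intact Tnf locus, or compare against mice carrying the same deletion without the transgene. Knocking down human alpha-synuclein in these cells would also hold the deletion constant, and I'd expect TNF-alpha to stay low. If an effect did survive those controls, I'd need an expression-matched wild-type human transgene to distinguish excess protein from the E46K mutation.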